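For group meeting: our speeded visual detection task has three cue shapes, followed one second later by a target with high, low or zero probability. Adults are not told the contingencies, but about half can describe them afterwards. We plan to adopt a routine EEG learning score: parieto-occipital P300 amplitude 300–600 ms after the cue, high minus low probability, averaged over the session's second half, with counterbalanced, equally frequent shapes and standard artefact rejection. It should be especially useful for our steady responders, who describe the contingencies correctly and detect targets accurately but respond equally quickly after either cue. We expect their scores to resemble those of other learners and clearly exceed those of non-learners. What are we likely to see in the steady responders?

Let's start with why this score would track learning at all. The shapes are equally frequent and counterbalanced, so rarity and appearance shouldn't create a group difference, and the window closes before the target arrives. What remains is the significance the cue has acquired. In a typical learner, the high-probability shape means "get ready" more strongly than the low-probability one, and P300 is sensitive to that kind of task relevance. Knowing the odds and treating the cues differently go together, so one can stand in for the other.

But your steady responders are selected precisely because those two things seem to have come apart. Their descriptions show that they learned, and their accuracy argues against disengagement. So why would they be equally fast? Well, both shapes mean that a target might come, and they've been asked to respond quickly. If preparing costs little, it is sensible to get fully ready after either and relax only after the zero-probability shape. Both cues could then evoke a healthy P300, and your subtraction would cancel it.

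Could they instead be distinguishing the cues while their reaction times sit at a floor? Yes, and a predictive shape might also capture attention without changing the response. So equal speeds don't guarantee equal P300s. But your prediction needs that hidden difference to be about as large as in other learners, and being able to state the odds doesn't establish that. They might also have learned late, although that would dilute a second-half average too.

The third shape helps here. If they're preparing whenever a target is possible, both high and low should exceed zero, whereas true non-learners should show little separation among the three. If a floor is hiding graded anticipation, high should still exceed low.

My expectation, then, is that their scores will be smaller than other learners' and may overlap the non-learners', despite correct knowledge. Bear in mind that some labs find the P300 difference shrinks when a known cue goes unused, while others don't. I'd compare each cue with the zero-probability cue in the same recordings, and I wouldn't read a small high-minus-low score as failure to learn.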